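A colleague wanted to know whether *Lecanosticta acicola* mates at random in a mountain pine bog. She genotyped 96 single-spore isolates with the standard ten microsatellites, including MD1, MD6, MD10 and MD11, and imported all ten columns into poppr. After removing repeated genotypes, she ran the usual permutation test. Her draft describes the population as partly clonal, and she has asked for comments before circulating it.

Four of those markers cover only two stretches of DNA. The reference assembly places MD11 inside MD1 and shows MD6 sharing 66 nucleotides with MD10. Her test shuffles these partners separately, although they are inherited together even under random mating. Removing repeated genotypes does not cure that.

Among L equally variable markers, m fully redundant pairs raise the standardized index of association, r̄d, by roughly m / [L(L−1)/2]. Here that is 2/45, or about 0.04, and less if the pairs are incompletely associated. This is a calculated expectation, so her conclusion may survive, but she needs to rerun the analysis.

She should retain one marker from each pair, favoring reliable scoring, then completeness, then diversity. With the eight remaining markers, she should redefine genotypes, check that the genotype accumulation curve plateaus, and clone-correct afresh. Next she should run `ia` with 999 permutations on the full and corrected data, relying chiefly on the latter, and repeat with the other partners. Significance that requires both partners points to redundancy. If association persists, she should consider mixed lineages or recent admixture before claiming clonality.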